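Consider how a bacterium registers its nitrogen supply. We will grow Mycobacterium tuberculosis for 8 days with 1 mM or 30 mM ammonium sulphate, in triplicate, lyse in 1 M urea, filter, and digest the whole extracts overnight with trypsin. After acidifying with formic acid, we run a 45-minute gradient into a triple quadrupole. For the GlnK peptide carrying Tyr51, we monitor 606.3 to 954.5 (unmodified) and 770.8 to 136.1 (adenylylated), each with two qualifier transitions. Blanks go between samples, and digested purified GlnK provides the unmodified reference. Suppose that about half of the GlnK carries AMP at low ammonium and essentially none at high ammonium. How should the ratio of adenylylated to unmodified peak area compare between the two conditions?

A triple quadrupole selects a precursor and then one of its fragments, so we record only ions passing both filters. AMP adds 329 Da, moving our doubly charged peptide from 606.3 to 770.8, and fragmentation releases protonated adenine at 136.1. Could something else in a whole-cell digest mimic this? The fragment alone is not distinctive, since the tyrosine immonium ion has the same nominal mass. However, an impostor would also need the right precursor and both qualifiers, all eluting together, and to mimic regulation it would have to vary with nitrogen supply. That combination is very unlikely, and our blanks cover carryover.

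We therefore expect a much higher ratio at 1 mM ammonium sulphate, with a clear adenylylated peak in all three cultures. At 30 mM, that peak should be at or near background while the unmodified peptide remains, giving a ratio close to zero. Because the two forms ionise and fragment differently, half modification need not give an area ratio of one, but the contrast between conditions will be clear.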